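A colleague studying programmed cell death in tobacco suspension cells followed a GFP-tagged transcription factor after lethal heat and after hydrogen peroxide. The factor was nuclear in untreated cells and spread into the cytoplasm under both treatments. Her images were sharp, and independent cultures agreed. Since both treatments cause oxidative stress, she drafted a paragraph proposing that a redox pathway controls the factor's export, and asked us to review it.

The draft could mistake general escape from dying nuclei for regulated export, and repeating the experiment would not expose the error. She should image a similarly sized nuclear paralog under both treatments, using the same cells, tag and times, including times before rupture. Histones are unsuitable because they can remain in leaky nuclei. Where only her factor moves, release is selective relative to that paralog. Where both move, it is not specific to her factor. Heat and peroxide may give different answers, so each needs its own verdict before she proposes a common pathway.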